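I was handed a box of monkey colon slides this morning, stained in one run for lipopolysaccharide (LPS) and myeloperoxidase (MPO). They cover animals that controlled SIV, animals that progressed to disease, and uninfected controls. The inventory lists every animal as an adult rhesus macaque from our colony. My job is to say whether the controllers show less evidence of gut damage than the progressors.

Can I read more staining as more damage? That fails across species, because healthy African green monkeys stain above healthy rhesus, even matching some chronically infected ones, despite intact epithelium and nearly LPS-free peripheral nodes. Such comparisons need separate baselines, epithelial tracing and evidence of spread beyond the gut.

These animals are all rhesus, so one baseline serves, and increases in both markers are useful signs of damage. I will calculate 100 × positive area / tissue area, average 9–12 fields at 200× per animal, and compare the three groups as usual.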